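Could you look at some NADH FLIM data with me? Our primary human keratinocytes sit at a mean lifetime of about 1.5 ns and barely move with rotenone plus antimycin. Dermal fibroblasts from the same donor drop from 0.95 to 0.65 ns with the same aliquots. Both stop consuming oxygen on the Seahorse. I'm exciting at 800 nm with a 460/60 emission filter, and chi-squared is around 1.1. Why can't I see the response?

My best bet is that keratin fluorescence is swamping the NADH. At 800 nm, NADH is excited weakly, while keratin still contributes in your emission band, with a lifetime around 1.5 ns that won't respond to inhibitors. Fibroblasts lack keratin, which explains why they work. A good chi-squared only says that the model fits the decay, whatever produced it.

Move to 740 nm, where NADH is excited much more efficiently. Your 460/60 filter is fine, and a narrower one won't separate keratin from NADH. Image the same fields at both wavelengths before and 10 to 15 minutes after your usual inhibitor dose. Compare intensity as well as lifetime, since blocking respiration should brighten the mitochondria.

- If the response appears at 740 nm, background was masking it. Keratin is especially likely if the 800 nm image looks filamentous or is brightest in large, differentiated cells. Use subconfluent, early passage cultures in low calcium medium, around 0.06 mM, if your experiment allows, though even undifferentiated keratinocytes are rich in keratin.
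- If only mitochondrial pixels respond, whole-cell averaging is diluting the change. Mask the bright puncta and pool their photons for each cell. Keratin overlaps the mitochondria, so this won't remove all of it.
- If even the mitochondria barely change at 740 nm, their NADH pool may already be largely reduced, or bound NADPH may dominate. Try FCCP in a fresh dish at your Seahorse-optimised dose, often 0.5 to 1 µM. A large intensity drop with little inhibitor response suggests a pool that was already reduced. Little response to either points to NADPH or remaining background.

Keep the cells at 37 °C in the same medium you used for the Seahorse, and include a vehicle dish to catch bleaching or photodamage.

If background remains troublesome, compare treated and untreated cells on a phasor plot, where added free NADH should pull the signal towards the 0.4 ns position. I'd avoid a free third fit component, because keratin and bound NADH overlap too much to separate reliably. Some keratin signal may remain even at 740 nm, so report any free and bound fractions as apparent values.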